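Biological material goes on reacting after collection, so its place in a queue can become an experimental variable. Neutrophils, the short-lived white cells that engulf bacteria, begin dying within hours in refrigerated cattle blood. Tubes held for a working day yield fewer viable cells and a weaker antimicrobial response than fresh ones.

Mouse blood awaiting the centrifuge can lose much of its arginine even on ice, probably to an enzyme that converts it into ornithine. Some tubes suffer far more than others, which defeats any fixed correction. In neither case does chilling stop the clock.

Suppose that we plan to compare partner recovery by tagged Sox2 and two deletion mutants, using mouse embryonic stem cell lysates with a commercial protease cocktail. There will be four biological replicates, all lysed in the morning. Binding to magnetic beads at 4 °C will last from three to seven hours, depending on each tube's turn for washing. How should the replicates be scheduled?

Here different proteins spend unequal periods among live enzymes, and the most fragile will be increasingly undercounted as time passes. Each lysate is another tube of waiting blood. A mutant washed last could appear to have lost its binding site when it has simply been digested. Equal timing helps, but cannot cancel a loss that affects only one construct.

An N-terminal deletion of Oct4 appears to suffer such selective degradation, probably by the proteasome, which usual cocktails leave largely active. MG-132 protects it, though the evidence is slight and for Sox2 this is only a suspicion. First compare 20 µg/mL MG-132 with DMSO alone, blotting whole reactions before and after the longest incubation. If it prevents a loss, add it to every lysate and binding buffer alongside the cocktail. If loss persists, shorten the binding. Then run each replicate as a separate batch containing all three constructs, with one fixed binding time.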